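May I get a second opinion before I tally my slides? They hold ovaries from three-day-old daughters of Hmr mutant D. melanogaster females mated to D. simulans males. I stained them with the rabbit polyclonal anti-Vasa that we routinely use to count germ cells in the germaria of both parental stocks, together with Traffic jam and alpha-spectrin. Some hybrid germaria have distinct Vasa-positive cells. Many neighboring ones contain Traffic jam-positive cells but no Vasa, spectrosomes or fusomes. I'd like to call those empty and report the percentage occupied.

Yes, call them empty and go ahead with the tally. False negatives are a concern in this cross when the stain is the DSHB rat monoclonal. That reagent recognizes only the melanogaster form of the two Vasa proteins, whereas hybrid germ cells may show only the simulans form until they have passed stage 3. Your rabbit antibody already labels germaria in both parents, so it will reveal germ cells whichever allele is active.

Your other channels support the same reading. The negative tips contain somatic cells and lack the structures that would indicate stem cells, cystoblasts or cysts. Extensive real germ cell loss is expected in these females, and there is no reason to restain.

Work through each stack with settings that show the positive hybrid germaria clearly, and count faintly labeled germ cells as present. The percentage occupied is 100 times the number of germaria with germ cells, divided by the total scored. In the legend, identify the polyclonal, mention that it stains both species, and explain whether rudimentary ovaries were included.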